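Things labelled inactive often keep enough activity to change an experiment. That is the thread in today's reading.

One example is TN6, a mutant of a chaperone that helps immune proteins load peptides. It cannot bind the mature proteins, so it seems an ideal negative control. Overexpressed, it nevertheless gets them to the cell surface, probably by assisting them while they are still folding.

The other is a drug-controlled system for permanently marking basal cells in mouse mammary glands. It looks tight in virgins, but pregnancy can yield marked luminal cells without the drug, probably because the promoter leaks. Each tool earns its reputation under conditions different from those of its use.

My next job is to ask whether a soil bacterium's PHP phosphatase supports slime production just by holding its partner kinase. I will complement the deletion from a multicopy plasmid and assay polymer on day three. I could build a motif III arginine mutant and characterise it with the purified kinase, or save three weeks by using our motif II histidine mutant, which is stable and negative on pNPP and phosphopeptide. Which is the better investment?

The shortcut would have me carry a verdict of "dead" into new conditions, where an unnoticed remainder might suffice. Small substrates would be my mature immune proteins, or my virgin glands, and the kinase would be the untested circumstance. Extra plasmid copies could only add to the risk. Restored slime might then send me after a scaffold when catalysis was responsible. I shouldn't assume a common mechanism, and unlike the mouse background, this error can't simply be subtracted.

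I'll spend the three weeks. A mutant at that predicted metal-binding histidine can fail on small substrates yet dephosphorylate the kinase about as well as wild type in an endpoint assay, though its behaviour in cells is unknown. I'll change the arginine to alanine and require kinase phosphotyrosine to stay at the no-enzyme level for two hours at pH 8 with 1 mM manganese, while wild type removes it. Only if that mutant rescues, with the cellular kinase still hyperphosphorylated, will I argue for a noncatalytic role.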